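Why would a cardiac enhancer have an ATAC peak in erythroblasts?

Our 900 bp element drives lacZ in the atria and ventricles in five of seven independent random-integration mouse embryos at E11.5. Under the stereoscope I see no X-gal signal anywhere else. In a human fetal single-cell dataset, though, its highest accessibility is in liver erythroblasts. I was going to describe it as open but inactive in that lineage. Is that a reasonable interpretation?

You haven't shown that it is inactive. A heart-positive, liver-accessible element is the first kind I would section. Liver signal can be invisible or pass for cardiac signal under a stereoscope, probably because the liver has its own colour and adjoins the heart. Accessibility is only a modest predictor, so let the tissue decide.

Photograph your embryos, then embed at least three, even if they look unequivocal, with a nontransgenic control. Insist on xylene-free handling, or the precipitate may dissolve. Allow 20 minutes per bath after 70% ethanol: 80%, 95%, absolute ethanol three times, and paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0.

Take 5 µm slices across heart and liver, imaging without counterstain to find blue and with H&E to identify cells. Make sure the cardiac stain persisted, then inspect the round, dark erythroblasts within the sinusoids.

Call liver activity if cells are stained on two or more sections in three independent embryos and the control is clear. Give positive/scorable counts for each method. Until then, write "not detected in whole mount". Your heart result stands either way.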